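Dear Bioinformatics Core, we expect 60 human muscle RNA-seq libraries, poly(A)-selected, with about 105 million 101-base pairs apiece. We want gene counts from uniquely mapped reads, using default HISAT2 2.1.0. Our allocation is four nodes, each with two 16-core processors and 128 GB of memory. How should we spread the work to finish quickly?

The choice to watch is how many separate programs share one library. A program that adapts to its input can give different answers when shown only a slice, so a decision about speed can affect your counts.

HISAT2 adapts by reusing the splice sites it encounters. Filling your cores with small independent jobs would, surprisingly, raise your unique counts, probably because each job overlooks placements that depend on junctions it hasn't met.

Those extra unique reads are largely relabelled multimappers. The evidence is narrow, but expect about 1–2% more at 8 to 32 chunks, with hardly any change in alignment rate. Run one 16-thread process per socket and, since you have plenty of libraries, give each process a whole one. If you must split, use the same small chunk count throughout, and first compare unique reads and secondary alignments against an unsplit run of one library.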